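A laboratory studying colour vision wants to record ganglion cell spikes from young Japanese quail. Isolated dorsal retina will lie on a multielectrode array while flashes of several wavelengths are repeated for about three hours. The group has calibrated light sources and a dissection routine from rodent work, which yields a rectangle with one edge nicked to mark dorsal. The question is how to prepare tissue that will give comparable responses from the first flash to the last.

Each light-evoked spike depends on working circuitry above the electrode. In bird retina, a small injury can set off spreading depression, a depolarising wave that suppresses this circuitry. Its crossing time is distance divided by speed, so at a few millimetres per minute it covers a 3 mm piece in about a minute. One bad spot therefore threatens every electrode, and removing triggers matters more than gaining area. In chick, corners tend to be triggers even in raised magnesium. It follows that the rectangle and its nick should give way to a rounded piece of never-folded tissue.

1. To limit injury and preserve sensitivity, dissect under infrared light in oxygenated, high-magnesium Ringer. Open the eye with minimal cuts, halve it dorsoventrally and remove the vitreous.
2. Take a full-thickness central dorsal slab about 4 mm square, clear of the pecten, optic disc and area centralis. Sketch its orientation.
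3. Flatten it ganglion cells down on filter paper by blotting briefly from beneath, and note any folds.
4. Peel away sclera, choroid and pigment epithelium, then resubmerge and free the retina.
5. Because folding can injure, cut 2–3 mm of tissue that stayed flat, or less if necessary. Round every corner before moving it.
6. Transfer it on a spoon, steadying the margin with forceps. Because gripping also injures, trim that margin away in a smooth curve.
7. Brush it into place, ganglion cells down. Wick off the fluid and add Ringer on top as soon as air reaches the tissue.
8. Allow about 30 minutes for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

The premise about corners rests on practical experience in chicks, and its extension to quail is plausible but unproven. Check for stable flash responses and watch for an advancing milky front. If one appears, inspect its origin for a corner, fold or grip mark, and correct that next time.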